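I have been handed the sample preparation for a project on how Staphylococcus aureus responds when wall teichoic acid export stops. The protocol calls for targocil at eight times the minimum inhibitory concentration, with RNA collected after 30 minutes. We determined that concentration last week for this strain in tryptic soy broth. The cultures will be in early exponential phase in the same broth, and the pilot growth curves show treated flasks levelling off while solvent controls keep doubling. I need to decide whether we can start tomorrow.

My first question is whether I can trust this dose. Broth potency becomes a poor guide when the drug is moved into different conditions, especially ones where cells do not multiply. In human serum, S. aureus keeps accumulating wall teichoic acid without dividing, and even a large dose of targocil can leave it above broth levels. Growth cannot reveal that shortfall. For such a job I would compare inhibitors of different steps and measure the polymer before interpreting anything.

My cells, however, are growing exponentially in the very medium in which we measured this strain's susceptibility. The pilot curves already show the drug acting under the conditions I will sample. Nothing is being carried over to an untested setting, so the usual dosing rule applies and I can start.

I will split each of three independent cultures, add targocil to one half and an equal volume of solvent to the other, and stabilize the RNA at 30 minutes. I will follow optical density in the remaining culture to confirm the expected arrest.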